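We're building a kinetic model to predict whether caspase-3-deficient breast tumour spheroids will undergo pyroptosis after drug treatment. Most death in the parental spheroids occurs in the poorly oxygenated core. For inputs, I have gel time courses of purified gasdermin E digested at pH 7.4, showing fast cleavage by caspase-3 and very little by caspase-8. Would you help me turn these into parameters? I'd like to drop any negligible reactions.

The usual approach is to fit those gels and delete the slow reaction, but that assumes rates at pH 7.4 apply in a core that may be acidic. Caspase-8 seems to cut gasdermin E substantially better at 6.5, at the site caspase-3 uses. Deleting that step would force your model to predict resistance.

First measure intracellular pH in treated cores with a calibrated sensor. Repeat the digests in MES/HEPES buffer at pH 7.4, 7.0 and 6.5, extending the range if your readings require it. Start with 2 µM substrate, with and without 100 nM enzyme, and sample at 0, 30 and 120 minutes. Shorten any reaction that runs to completion.

For each pH, calculate kcat/Km ≈ −ln(1 − f)/(E × t) from cleaved fraction f, active enzyme concentration E and time t. This holds when substrate is well below Km. Give each spheroid region the values for its pH.

Support for this bypass is still sparse and qualitative, so use your own rates and test the prediction by depleting each caspase separately in spheroids.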